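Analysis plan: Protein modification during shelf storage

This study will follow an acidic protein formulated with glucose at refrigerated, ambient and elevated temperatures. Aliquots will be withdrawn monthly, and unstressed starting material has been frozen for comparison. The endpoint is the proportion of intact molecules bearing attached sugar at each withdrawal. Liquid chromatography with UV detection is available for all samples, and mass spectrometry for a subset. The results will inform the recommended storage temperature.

The endpoint will be measured by boronate affinity chromatography. Loading salt will be settled before any time point is analyzed, because the usual 250 mM ammonium acetate, with or without magnesium, can cause nonspecific retention of acidic proteins and exaggerate glycation.

**Preparation.** Size exclusion will remove free sugar and other UV-absorbing components. Buffer A will initially contain only 100 mM ammonium acetate (7.71 g/L), titrated to pH 8.6 with sodium hydroxide, which can still retain most glycated protein. Buffer B will be A with 400 mM sorbitol (72.9 g/L).

**Separation.** A TSKgel Boronate-5PW column (7.5 × 75 mm) will operate at 40 °C and 0.8 mL/min. Each cycle will comprise A for 6 minutes, B for 10 minutes, 100 mM acetic acid for 5 minutes, and re-equilibration.

**Salt selection.** Starting material and a deliberately warmed aliquot will be injected in replicate at ammonium acetate concentrations above and below 100 mM. We will adopt the repeatable condition with the least binding of starting material. This is necessary because the initial settings derive from a single enzyme on one type of column.

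**Recovery.** Sorbitol will be increased to confirm that the bound area has reached a plateau, since protein left on the column would depress the estimate.

**Identity.** Both fractions will undergo intact mass analysis. Higher salt will be considered only if the flow-through contains substantial glycated protein, recognized by gains of 162 Da per glucose. The bound fraction will be searched for unglycated species, including variants 18 Da lighter than the parent. Those formed during storage cannot be corrected by baseline subtraction and will be reported as a limitation.

**Calculation.** Using blank-corrected absorbance at 280 nm, we will compute apparent glycated fraction = bound area / (bound area + flow-through area). Every time point will be tabulated beside the unstressed value.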